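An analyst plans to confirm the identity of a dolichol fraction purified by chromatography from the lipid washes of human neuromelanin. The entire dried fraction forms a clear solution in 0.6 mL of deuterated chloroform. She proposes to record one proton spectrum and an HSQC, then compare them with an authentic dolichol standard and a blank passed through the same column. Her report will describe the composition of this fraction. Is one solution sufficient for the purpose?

One solution is sufficient. Successive extractions are needed when a spectrum samples only a small soluble part of a solid. Intact neuromelanin in DMSO is such a case, because a minor component can dominate the first extract and be mistaken for part of the pigment. This fraction shares that origin, but all of it is in solution, so its components appear in their actual proportions.

The usual identity and purity checks therefore apply. Record the sample, standard and column blank under the same conditions, allowing adequate relaxation for integration. Set aside solvent, water and blank signals. Compare the olefinic signal near 5.1 ppm, the allylic signals near 2.0 ppm and the methyl signals around 1.6 to 1.7 ppm with the standard, together with the weaker end-group signals. Use HSQC to confirm the corresponding carbon shifts, and examine unmatched peaks for co-eluting lipids or residual eluent.

The analyst should proceed as planned and, if shifts and integrals agree, report the fraction as dolichol with any impurities noted.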